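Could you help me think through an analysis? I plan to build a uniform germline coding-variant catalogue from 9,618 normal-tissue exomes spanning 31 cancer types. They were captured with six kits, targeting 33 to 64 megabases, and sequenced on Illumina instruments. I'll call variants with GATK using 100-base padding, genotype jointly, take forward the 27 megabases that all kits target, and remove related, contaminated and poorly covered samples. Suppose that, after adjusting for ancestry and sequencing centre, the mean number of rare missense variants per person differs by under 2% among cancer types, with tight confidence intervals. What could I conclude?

My first thought is about what the shared 27 megabases leave out. Coding sequence totals roughly 34 megabases, so I'd be keeping up to about four-fifths, and the same territory in everyone. For the remaining fifth to create even a 5% exome-wide difference, it would need to differ among cancer types by roughly 15 to 25%. I see no plausible reason for that, since rare missense counts mostly reflect population history. The omission matters for particular genes but hardly for this average.

I also wonder whether kits, which may track cancer type, retain sensitivity differences within shared targets. Joint genotyping, coverage filtering and centre adjustment should leave these small. They would also tend to create differences, and hiding a large one would require a coincidental cancellation.

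So I'd conclude that overall rare missense burden in the shared regions is similar across these cancer types, within the limits of the intervals, and that the catalogue shows no large technical imbalance on this measure. I wouldn't extend that to equal inherited risk, because one pathogenic allele barely moves a count of roughly a hundred or more. Gene-level enrichment remains a separate question, as does any difference from people without cancer.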